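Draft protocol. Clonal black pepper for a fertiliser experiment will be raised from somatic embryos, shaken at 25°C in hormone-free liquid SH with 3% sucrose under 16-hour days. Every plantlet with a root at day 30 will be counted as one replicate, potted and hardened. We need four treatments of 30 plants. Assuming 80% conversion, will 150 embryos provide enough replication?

Comments. Replicates are being counted before they have shown that they can do the job. Such counts run high, because an early indicator can persist when a later necessity is missing. Engineered T cells can likewise display a tracking marker while, for unknown reasons, barely making the receptor it is supposed to report.

Your marker is the root, and the job is surviving in soil. Sucrose gives weak taproots, and about half the plantlets die even with a charcoal rooting passage, leaving perhaps 15 per treatment. Glucose gives thick taproots and about 99% survival under controlled hardening. Revise as follows.

1. Keep 10 g/L sucrose for multiplication, but convert with 30 g/L glucose as the only sugar.
2. Renew the medium on day 15.
3. Pot thick-rooted plantlets directly at about day 30, and cover with moistened clear bags for 15 days.
4. Measure established plants per embryo in a pilot, and divide 120 by that yield.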